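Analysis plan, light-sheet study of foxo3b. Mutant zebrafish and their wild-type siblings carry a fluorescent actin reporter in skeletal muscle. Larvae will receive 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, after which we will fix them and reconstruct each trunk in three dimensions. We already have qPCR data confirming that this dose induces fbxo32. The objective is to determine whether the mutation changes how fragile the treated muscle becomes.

The primary outcome will be fiber detachment under heat challenge. Directly fixed larvae can appear intact at any resolution, probably because they swim too little to tear weakened fibers.

Half of each group will therefore swim awake at 39 °C for one hour immediately before anesthesia and fixation, while half remain at 28.5 °C. These provisional settings will be piloted to give mild damage in treated wild types and almost none with vehicle. After confirming comparable swimming, we will count detached fibers blind and compare genotypes across severity classes by chi-square test.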